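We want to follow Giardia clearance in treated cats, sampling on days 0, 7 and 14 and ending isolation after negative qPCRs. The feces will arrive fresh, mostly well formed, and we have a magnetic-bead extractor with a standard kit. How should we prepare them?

You will be trusting an absent signal from a dirty material. Such material can disable the detecting reaction, erasing weak positives first. Enzyme tests for a diatom polysaccharide can stay blank until it is purified, possibly because other polymers block them.

Your polymerase is similarly exposed. Direct bead extracts of cat feces can nearly all be inhibitory, formed stools included, so continued shedding could pass for cure.

Wash first, in a hood with resistant tubes: mix 100 mg with 1 mL of 2:1 chloroform:methanol, spin, dry all solids at 40°C and extract. Expect to regain three to four cycles. Verify on split positives that washing doesn't delay detection. Because much inhibition can remain, spike each negative with control DNA, and dilute or repurify if it trails water by more than a cycle.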